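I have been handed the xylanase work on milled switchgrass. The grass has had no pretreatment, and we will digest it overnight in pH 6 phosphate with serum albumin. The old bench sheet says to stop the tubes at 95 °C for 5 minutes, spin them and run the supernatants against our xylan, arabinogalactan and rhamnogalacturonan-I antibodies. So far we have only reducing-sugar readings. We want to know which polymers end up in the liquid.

The stop has to change. Raw grass sheds pectic arabinogalactans into buffer unaided, and brief heating can remove much of their signal, probably because they precipitate with attached proteins. Spinning first is unlikely to save them, and identically heated controls would hide the loss.

I will ice the tubes for 5 minutes, spin at 4,000 × g for 15 minutes at 4 °C, and filter cold through low-binding 0.2 µm membranes. Snap-frozen aliquots go to −80 °C. After measuring total sugar in a spare, I will thaw on ice and dry 300 ng of glucose equivalents per well.

I need enzyme-only blanks and replicate no-enzyme controls, including an extra set that I heat. The evidence is limited and albumin may contribute, so that comparison decides where heat is acceptable.

My xylanase will survive chilling. I will coat clarified control containing soluble xylan with and without freshly added enzyme. If the enzyme lowers the signal, I will read xylan from a heated aliquot, keeping unheated liquid for arabinogalactan and rhamnogalacturonan-I.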